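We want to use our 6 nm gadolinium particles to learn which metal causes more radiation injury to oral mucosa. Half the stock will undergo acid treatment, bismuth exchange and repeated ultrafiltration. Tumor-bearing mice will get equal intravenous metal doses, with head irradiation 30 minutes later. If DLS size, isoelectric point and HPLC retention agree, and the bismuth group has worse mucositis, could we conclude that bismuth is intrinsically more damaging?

Only one arm goes through the extra processing, and both start near the size at which glomeruli stop letting particles through. Under those circumstances, equal injections need not give equal exposure, since a small enlargement can slow removal considerably.

Your bismuth arm has probably lost some of its finest particles, a change of perhaps 1–2 nm that DLS can fail to see. More metal could then be passing through the mucosa when the beam comes on. You would be attributing to the element an injury partly due to how much was present.

So that conclusion wouldn't follow, because agreement in those assays doesn't guarantee agreement in vivo. Obtain Taylor dispersion diameters for both halves. Also track each metal in blood, mucosa, tumor and excretory organs at your working dose, taking at least three mice per arm at 30 minutes, 1, 4 and 24 hours and a week. Give each particle an interval at which blood and mucosa have cleared but tumor has not. If the intervals differ, include groups irradiated at matched times, and read their injury against measured mucosal metal before blaming bismuth.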